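Dear student,

Antibody against Ly6G is meant to remove one kind of white cell, the neutrophil, so that we can see how a mouse manages without it. In allergically inflamed lungs, however, many eosinophils carry Ly6G too. They can also disappear, probably by direct depletion, and their work is then attributed to neutrophils.

Geneticists meet something similar with OX40-Cre, a mouse line used to delete genes in certain T cells. It also deletes them in the epidermis, so disease that starts in skin cells can be blamed on T cells. Both tools earned their reputations before anyone had looked everywhere they act.

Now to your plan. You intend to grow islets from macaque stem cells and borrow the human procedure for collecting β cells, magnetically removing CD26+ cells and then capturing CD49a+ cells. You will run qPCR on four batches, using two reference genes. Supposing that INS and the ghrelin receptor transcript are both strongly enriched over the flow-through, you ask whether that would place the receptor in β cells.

Your beads are also being trusted beyond the territory where they were tested. Whatever they collect will be called β cells, just as whatever Ly6G antibody removes gets called neutrophils. Two transcripts can rise together because two cell types share a tube, and you might give β cells a receptor they lack.

With human stem-cell-derived islets, somatostatin-making δ cells can end up in the CD49a fraction, at around a sixth of its cells. Whether they carry CD49a is unconfirmed, and laboratories disagree about the carryover, so in macaque I can only suspect it.

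Please stain sparsely plated sorted cells for insulin and somatostatin, with DAPI, and count several hundred per batch. Measure INS, GCG and SST in all three fractions, where an SST peak in the captured one would support co-purification. Then co-stain the receptor with each hormone before you say whose it is.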